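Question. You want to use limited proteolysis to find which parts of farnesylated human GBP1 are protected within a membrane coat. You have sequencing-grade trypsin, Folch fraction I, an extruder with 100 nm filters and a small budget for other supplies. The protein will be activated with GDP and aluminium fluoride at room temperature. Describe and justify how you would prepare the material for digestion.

Model answer. The experiment assigns a bulk signal to one assembly, although the protein can build two. A molecule that can hide its greasy anchor either in a bilayer or among copies of itself may assemble fully without touching the membrane, and both products can shield cleavage sites.

Here the anchor is the farnesyl group, and the coat's competitor is a soluble polymer. If that predominates, its protection pattern will be reported as the coat's. Spinning first won't help, since both sediment.

Which lipids favour coats has to be learned by experiment. Despite its negative charge, Folch fraction I can leave GBP1 mostly in free discs and stacks, and adding 10% phosphatidylserine or PI(4,5)P2 doesn't rescue binding. Brain polar lipid extract supports it, as does Folch with 25% cholesterol, for unknown reasons. Laboratories' results are mixed, so the batch needs testing.

I would buy polar extract and incubate 0.5 mg/ml liposomes with 10 µM protein, 200 µM GDP, 300 µM AlCl3 and 10 mM NaF in magnesium-containing buffer for 15 minutes. I would digest only after seeing both a rise in FRET between labelled protein and lipid and, by electron microscopy, a fringe following the vesicle outlines.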